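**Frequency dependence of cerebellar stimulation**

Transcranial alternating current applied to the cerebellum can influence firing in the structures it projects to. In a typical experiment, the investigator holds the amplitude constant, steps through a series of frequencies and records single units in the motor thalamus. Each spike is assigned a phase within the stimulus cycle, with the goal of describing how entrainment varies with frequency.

Most analysts first reach for the phase-locking value, PLV1 = |mean(exp(iθ))|, where θ is spike phase. Yet these units often fire in two clusters half a cycle apart, particularly where stimulation works best. Equal clusters cancel however sharp they are, so the tuning curve can sag where it should peak. At each frequency, inspect the phase histogram and also calculate PLV2 = |mean(exp(2iθ))|, since doubling superimposes the clusters. Count a unit as responsive when the greater of the two exceeds a cutoff, conservatively 4.2/√N for N spikes, and present both curves.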